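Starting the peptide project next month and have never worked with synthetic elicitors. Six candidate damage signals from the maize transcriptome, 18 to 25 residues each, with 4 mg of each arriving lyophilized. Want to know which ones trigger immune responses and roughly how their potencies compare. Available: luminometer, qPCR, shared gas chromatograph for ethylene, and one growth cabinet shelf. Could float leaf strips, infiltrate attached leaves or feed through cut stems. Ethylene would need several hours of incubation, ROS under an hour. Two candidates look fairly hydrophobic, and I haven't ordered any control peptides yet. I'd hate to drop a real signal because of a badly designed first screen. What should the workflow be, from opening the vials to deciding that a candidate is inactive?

I'd screen all six by both ROS and defence gene expression, since a real signal can give little ROS.

- Order ZmPep3 and flg22 as positive controls now, plus a scrambled peptide.
- Warm the vials before opening and spin them down. Make 1 mM stocks in sterile water, correcting for peptide content. Dissolve the hydrophobic pair in DMSO, testing a little first. Freeze aliquots in low-binding tubes, and keep final DMSO at or below 0.1% with matched controls.
- Sow weekly and use two-week-old seedlings. Float leaf strips overnight, replace the water, then add 1 µM peptide with 100 µM luminol and 20 µg/mL peroxidase. Read immediately for an hour, with eight wells per treatment on three separate days.
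- Infiltrate attached leaves with 1 µM peptide or solvent, sampling at about one and four hours for qPCR. Use three biological replicates and markers that your positive controls induce.
- Compare hits from 0.1 nM to 10 µM in one assay and fit EC50s. Confirm with ethylene after about four hours in sealed vials, and ideally with resynthesised peptide to exclude contamination.

Retest negatives at 10 µM, checking for precipitation, and try cut-stem feeding with ethylene as the readout. Call a candidate inactive under these conditions only when all three readouts fail, the controls work, and its identity and solubility are confirmed.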